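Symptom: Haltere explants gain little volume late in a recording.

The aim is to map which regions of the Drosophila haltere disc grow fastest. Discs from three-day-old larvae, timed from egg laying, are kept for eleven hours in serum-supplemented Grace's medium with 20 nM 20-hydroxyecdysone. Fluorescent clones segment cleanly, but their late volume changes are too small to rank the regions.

These are very young discs in a medium designed mainly for older wing discs. They have also lost the larva's help in clearing adenosine, which can suppress proliferation, so better segmentation may solve nothing. Supply adenosine deaminase at about 8.3 ng/ml from dissection, and score late growth and mitoses against siblings given vehicle. Do this before trying insulin or concluding that halteres simply grow slowly. The evidence is qualitative and comes from young wing discs, where methoprene reportedly did not help, so your pilot must establish whether halteres benefit.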